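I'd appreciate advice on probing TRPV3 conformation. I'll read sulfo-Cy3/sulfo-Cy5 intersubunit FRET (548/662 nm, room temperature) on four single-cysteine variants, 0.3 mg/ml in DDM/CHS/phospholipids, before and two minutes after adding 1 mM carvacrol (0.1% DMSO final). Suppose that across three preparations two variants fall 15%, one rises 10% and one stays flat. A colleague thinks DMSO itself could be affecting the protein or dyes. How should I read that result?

DMSO at 0.1% is about 14 mM, or roughly one molecule per 4,000 waters. It changes viscosity and refractive index by well under 1%, and the added volume is negligible. Appreciable effects on protein structure or cyanine brightness generally require percent-level concentrations. To explain these results, the solvent would have to be far more potent than expected and act in opposite directions at different sites.

Carvacrol itself deserves more thought, since it partitions into micelles and could alter the dyes' surroundings. Sulfonated cyanines mostly remain in water, however, and carvacrol does not absorb at either wavelength. General quenching would also push all four variants the same way, whereas one rises and one stays flat. A local dye effect remains possible, but it is a less economical explanation than a known TRPV3 agonist rearranging the channel at an activating concentration.

The result is best read as a carvacrol-induced, position-dependent conformational change, with DMSO an unlikely contributor. The two decreases are consistent with labelled sites moving apart between subunits, the increase with sites moving closer, and the flat response with little net change or a separation outside the sensitive range. The percentages should not be converted directly into distances, because dye orientation and both adjacent and diagonal pairs contribute, and they do not establish that the pore has opened. A matched addition of 0.1% DMSO would answer the colleague directly and should be essentially flat.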